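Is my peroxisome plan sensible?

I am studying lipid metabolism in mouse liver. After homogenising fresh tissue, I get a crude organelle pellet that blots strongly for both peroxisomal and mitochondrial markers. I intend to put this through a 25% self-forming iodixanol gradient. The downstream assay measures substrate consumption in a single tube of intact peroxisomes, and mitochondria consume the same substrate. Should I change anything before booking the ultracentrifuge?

Your plan is sensible. There is a similar situation in which I would question the gradient, namely mapping protein locations in cultured cells. That only requires organelles to have different distributions across many fractions. After gentle lysis, a fine series of pelleting spins can give peroxisomes and mitochondria distinct profiles, probably through size, and may outperform a light 8–18% gradient.

Your assay uses one tube, however, and any mitochondria in it contribute to the signal. You need physical purity, so the mixed pellet really does need further work. For mouse liver, pelleting followed by dense iodixanol is a suitable route.

1. Homogenise the fresh liver gently in cold, buffered isotonic sucrose. Leave out detergent so that the membranes survive.
2. Remove unbroken cells and nuclei at low speed, then pellet the heavy mitochondria at about 3,000 × g for 10 minutes.
3. Spin that supernatant at about 17,000 × g for 15 minutes to collect the fraction enriched in peroxisomes. Resuspend it gently and reserve a sample.
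4. Bring the suspension to 25% iodixanol and centrifuge under the self-forming conditions specified for your rotor, slowing down gently.
5. Collect fractions along the entire tube. Expect the peroxisomes at a higher density than the mitochondria.
6. Blot every fraction for both organelles, for example with PMP70 and catalase for peroxisomes and COX IV for mitochondria. Catalase appearing without the membrane marker suggests leakage.
7. Pool the fractions with strong peroxisomal signal and the least mitochondrial signal. Compare the pool with your reserved sample to confirm enrichment, and assay it promptly.

Do the blots even if the bands look convincing. Laboratories get differing separations with iodixanol, and it is unclear whether tissue, earlier spins or gradient range is responsible. Once your own markers separate, go ahead with the assay.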